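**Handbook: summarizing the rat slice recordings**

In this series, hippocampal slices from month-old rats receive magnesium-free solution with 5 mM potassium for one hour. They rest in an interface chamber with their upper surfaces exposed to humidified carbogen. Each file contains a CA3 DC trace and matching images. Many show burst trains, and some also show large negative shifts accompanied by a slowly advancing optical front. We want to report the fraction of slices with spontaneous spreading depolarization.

A hurried report that dismissed the large shifts because the tissue came from rats would discard real spreading depolarization (SD). Spontaneous SD is scarce in this solution when rat slices are submerged, where they mainly give seizure-like events despite youth or two-sided flow. These slices sit at a true interface, which supports SD in rats. Keep the preparation and score it normally.

1. Review the entire hour for every slice, because the first event may come late.
2. Mark SD wherever a large negative DC shift accompanies a front moving a few millimetres per minute. Bursting alone is insufficient, since both kinds of event can start that way.
3. Take amplitude cutoffs from this rig's recordings, because signal sizes vary between preparations.
4. Tally seizure-like events in a separate column, since one slice can show both.
5. Divide the number of slices with at least one SD by the number recorded. Give a confidence interval that allows for shared animals, and state the species and chamber so that readers can compare like with like.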